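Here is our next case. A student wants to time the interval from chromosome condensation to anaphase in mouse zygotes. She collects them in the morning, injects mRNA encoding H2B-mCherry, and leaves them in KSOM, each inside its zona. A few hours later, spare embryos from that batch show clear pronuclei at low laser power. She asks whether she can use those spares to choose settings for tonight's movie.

Ordinarily you set exposure on a few spares and apply it to the rest, and the weakness of that habit is that the spares may have been prepared differently. Remember where this matters. Mouse zygotes bathed in SPY555-DNA and SPY620-Actin are reported to label far more brightly if acid Tyrode's has first taken off the zona. Settings picked on intact embryos can then saturate stripped ones.

But where does her fluorescence come from? She injected the message, and the embryo makes the protein internally. No label has to arrive from the medium. Her spares have also had the same handling as the embryos she will film. Dissolving the zona would add acid stress and make them sticky and fragile, with no staining step to improve.

So she should go ahead with the zonae on. She picks the lowest illumination that shows chromatin clearly, leaving headroom because the reporter accumulates and chromosomes brighten as they condense. Then she records the movie, times each embryo, and checks cleavage against uninjected controls.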